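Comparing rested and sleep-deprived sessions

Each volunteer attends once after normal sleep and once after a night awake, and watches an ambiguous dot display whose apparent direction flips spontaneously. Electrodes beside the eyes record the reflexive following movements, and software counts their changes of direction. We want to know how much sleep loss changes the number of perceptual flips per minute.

1. Include physical reversals at slow and fast rates in both sessions. Steady false alarms can inflate low counts while proportional misses deflate high ones, so simple subtraction probably understates the change.
2. Fit detected rate = h × true rate + f for each session, because even a correlation of 0.9 can hide this compression. Evidence across detectors is thin, so see whether your slope falls below one.
3. If the fits agree, divide the measured change by h. Otherwise, correct each session as (detected rate − f)/h, since drowsiness may alter the errors.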